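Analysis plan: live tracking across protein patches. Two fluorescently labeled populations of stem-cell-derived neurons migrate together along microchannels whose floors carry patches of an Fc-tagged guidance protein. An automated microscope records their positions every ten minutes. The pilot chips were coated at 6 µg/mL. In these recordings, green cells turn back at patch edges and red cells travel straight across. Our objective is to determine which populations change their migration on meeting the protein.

Classification of the red cells will wait until a stronger coating has been tested. Turning by green cells shows that the protein is active, but a surface sufficient for repulsion can still be too sparse to halt another cell type. This applies to patches in a channel just as it does to stripes on glass.

1. Each run will include chips coated at 6 and 30 µg/mL, with Fc controls matched to each in molarity and any clustering antibody.
2. For each color, we will calculate cell densities on and off patches, then the index D_on/(D_on + D_off). Controls must remain close to 0.5.
3. Tracks will supply speed and residence time. Enrichment will be described as stopping only if previously moving cells stall on patches.
4. If red cells remain uniform, we will stain for a downstream signal. A difference between cells on and off patches will prompt further titration.

The threshold on this surface is unknown, and fivefold is only a starting estimate. Any negative conclusion will specify the concentrations tested.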